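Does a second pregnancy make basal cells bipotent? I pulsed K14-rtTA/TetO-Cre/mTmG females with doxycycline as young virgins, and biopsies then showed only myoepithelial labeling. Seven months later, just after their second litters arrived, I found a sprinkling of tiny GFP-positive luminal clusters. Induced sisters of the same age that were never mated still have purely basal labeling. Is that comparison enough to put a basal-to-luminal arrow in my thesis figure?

Leave the arrow out for now. Your unmated sisters suggest that the clusters depend on pregnancy, but so does a known artifact. K14-rtTA/TetO-Cre can label luminal cells in pregnant mice that have never encountered doxycycline. Your clusters may therefore have turned green months after the pulse.

The comparison you need is with uninduced triple-transgenic mothers just after their second delivery. Match parity as well as stage, because each pregnancy may offer another opportunity for leak. The evidence is slim and provides no dependable rate, so measure yours.

For every animal, tally luminal clusters per amount of epithelium, their sizes, and the percentage of luminal cells labeled. Take the induced mean minus the uninduced mean, with animals as your sample size. Only that difference can be credited to the pulse.

A positive difference could still reflect a few luminal cells that your biopsies missed. Check it by marking almost the whole luminal compartment and asking whether unmarked cells dilute it over pregnancies. Until then, your legend should say that the clusters are probably leak and do not demonstrate bipotency.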